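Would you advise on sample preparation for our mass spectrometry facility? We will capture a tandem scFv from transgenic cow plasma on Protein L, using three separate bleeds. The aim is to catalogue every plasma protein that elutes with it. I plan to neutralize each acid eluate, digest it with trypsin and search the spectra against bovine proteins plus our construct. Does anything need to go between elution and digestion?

A tandem scFv captured on Protein L from bovine plasma is accompanied by bovine IgG, albumin–product complexes and kappa light chain, even though the resin is listed as not binding bovine immunoglobulin. When the goal is purified scFv, you pass that eluate over Protein G, keep the flow-through and then reduce albumin by size exclusion.

Your goal is a catalogue of everything that co-elutes, so those proteins are your subject. Protein G would strip out most of the IgG, along with anything held to it, and selecting a monomer fraction would discard still more entries.

Neutralize each whole eluate, then denature, reduce, alkylate and digest as your facility normally does. Make sure the bovine database includes immunoglobulin heavy and light chains, and expect to see them alongside albumin. Describe the hits as co-eluting proteins, because their presence doesn't show that they bind Protein L directly. They might be slightly retained by the resin or carried on the product.

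Submit all three eluates as they are, with no added cleanup.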